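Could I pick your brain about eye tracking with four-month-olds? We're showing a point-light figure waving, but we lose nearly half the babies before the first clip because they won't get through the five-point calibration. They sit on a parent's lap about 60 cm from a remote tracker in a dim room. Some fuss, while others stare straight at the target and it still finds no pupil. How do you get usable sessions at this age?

I'd cut to two or three calibration points and treat the missing pupils separately, since that is an imaging problem.

1. Turn the lights up to a moderate, even level, without daylight. Dim rooms enlarge pupils, which some trackers struggle with. Use infant mode if you have it.
2. Check the eye image. Babies sit low and slump, so adjust the screen and tracker until the eyes are centred and clear of the lids. Have the parent wear infrared-blocking or opaque glasses so their eyes aren't tracked instead.
3. Position the baby during a cartoon, then go straight into calibration. Use looming targets with sound, shrinking from about 5 degrees to 1, and trigger each when the baby looks.
4. Stop after two attempts and take a cuddle break. If it still fails, run on a stored infant calibration, with validation targets between clips to measure the offset.

Book for just after a nap and feed, and have everything running before the family arrives. If tracking comes and goes with wriggling, try a supportive infant seat with the parent alongside.

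Record the face on video throughout, too. If your measure is looking time or left versus right preference, blind coding can rescue babies who never calibrate.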